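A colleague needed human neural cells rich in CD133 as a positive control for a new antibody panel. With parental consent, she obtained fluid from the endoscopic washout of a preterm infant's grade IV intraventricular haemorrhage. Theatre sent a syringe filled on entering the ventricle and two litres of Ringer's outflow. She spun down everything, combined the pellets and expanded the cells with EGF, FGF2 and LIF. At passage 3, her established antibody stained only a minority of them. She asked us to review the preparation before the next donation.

Combining every pellet is the usual way to save scarce cells, but here it mixes the best starting material with a poorer one. Bloody cerebrospinal fluid taken before irrigation grows into cultures that are roughly two-thirds CD133-positive at passage 3. Washout fluid gives nearer a quarter, even after expansion in the same stem cell medium. Her mixture probably lost purity for that reason. Shed cells may collect in the standing fluid and leave with the first draw, although this explanation is untested.

Next time, she should have the surgeon fill and cap one syringe before any Ringer's solution enters. She should spin it alone at 370 × g for 10 minutes, plate the pellet on Matrigel in her existing medium, and change the medium after 24–48 hours. The red cells need no removal. Any outflow she saves belongs in its own flask.

Donors vary widely and the evidence is limited, so one weak culture cannot prove the cause. Staining both flasks from the next infant at passage 3 will help her check.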